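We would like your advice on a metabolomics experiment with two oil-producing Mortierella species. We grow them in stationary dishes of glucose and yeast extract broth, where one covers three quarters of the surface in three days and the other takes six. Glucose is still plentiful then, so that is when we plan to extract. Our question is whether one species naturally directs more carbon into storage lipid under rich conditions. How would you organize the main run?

I would first find out how much nitrogen those dishes still contain. Leftover glucose cannot tell you, and mats can enlarge after their free amino acids are spent. Nitrogen shortage with excess sugar promotes lipid storage, so your harvest might compare two different responses to starvation.

Pour a single batch of broth to a fixed depth, reserving a sterile portion. For each species, collect liquid at several points from a tenth to four fifths of the surface covered. After filtration and protein precipitation, measure free amino acids and ammonium on an analyzer, and express each as a fraction of the sterile value.

Plan extraction for a size that leaves at least roughly half the amino acids. Try one fifth coverage first, but let your measurements decide, as that figure is borrowed from other organisms. Grow extra dishes to make up the tissue.

In the main run, freeze and assay liquid from every dish. Fix acceptance limits in advance, perhaps 40–70% remaining, although that range is unvalidated. Verify that both species have similar residual concentrations, and publish them beside the lipid data.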